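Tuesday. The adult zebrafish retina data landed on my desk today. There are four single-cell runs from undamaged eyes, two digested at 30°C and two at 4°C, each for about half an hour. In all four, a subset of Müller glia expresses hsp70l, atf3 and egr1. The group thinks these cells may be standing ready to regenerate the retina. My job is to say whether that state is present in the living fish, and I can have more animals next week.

Four agreeing runs are tempting, but every one involved pulling live cells apart. At 4°C transcription is reduced, yet heat shock genes can still come on, and chilling can trigger genes of its own. I know of little evidence on how large that effect is, so I cannot assign an origin yet. Regressing out stress genes would erase the state whether or not it was real.

What I really need is to know when the RNA was made. I will put 10 mM 4-thiouridine in the dissociation buffers for 30 minutes, with the tubes wrapped, and replicate at each temperature. Parallel tubes without it will show background conversions and whether the dose disturbs expression and needs lowering.

New RNA could also reflect ordinary turnover. So, if delivery works, I will label intact fish for 30 minutes and homogenize their retinas at once. That comparison matters most for interpretation, although injection may stress the fish and whole retina dilutes the glia.

For the chemistry, cells go into 80% methanol, followed by 10 mM iodoacetamide overnight at room temperature. Purified RNA gets 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate. Both get DTT before library preparation.

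I will accept T-to-C calls only at base quality 20 or above. Our fish are polymorphic, so in the bulk data I must mask positions exceeding 25% mismatches or having under ten reads. Each gene's rate is its conversions over all reference Ts sequenced. I will flag those five or more standard deviations above the across-gene mean and see which stay low in the controls.

Then I will drop molecules with at least two conversions, recount, recluster with the original parameters, and vary that cutoff. Even sparse overall labeling could matter if it is concentrated in these markers. If the subset dissolves and the intact retinas show little labeling of them, I will attribute it to dissociation. If it remains, I must still allow for unlabeled new RNA, stress during dissection, degradation and uneven cell survival.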